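Dear student,

A microbiologist naturally assumes that glucose vanishing from a culture has been eaten. Yet aerated Burkholderia turns much of it into gluconate, which stays in the medium, invisible to the glucose assay. Two processes make glucose disappear, and calling their sum "uptake" exaggerates one of them. Keep that bookkeeping in mind as we turn to your project.

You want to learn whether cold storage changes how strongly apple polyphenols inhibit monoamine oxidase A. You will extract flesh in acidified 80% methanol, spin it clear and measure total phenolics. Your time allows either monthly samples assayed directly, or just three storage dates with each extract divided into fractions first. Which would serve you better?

Monthly sampling would give you a sum as well, with every inhibitor in the tube counted as polyphenol. Your equivalent of true uptake is inhibition by polyphenols, and your overlooked second process is inhibition by the protein fraction. Thaumatin-like protein survives this extraction in quantity, probably because it is very stable and the fruit's water dilutes the methanol. You would overcredit polyphenols, and if the protein changed during storage, you might report a trend that they never had.

Take the three dates. The microbiologist can add up concentrations to repair the account, but your inhibitors may not act additively, so you need them physically apart. Since the evidence covers only one cultivar, first look for the band near 33 kDa on a Coomassie-stained reducing gel. Then load 1 mL of extract onto a 120 mL Superdex 75 column. Expect protein near 0.6 column volumes, and collect well beyond one volume, because polyphenols cling to the resin. Check that their pools lack the band, remeasure their phenolics, and compare those pools across dates, assaying the protein fraction alongside.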